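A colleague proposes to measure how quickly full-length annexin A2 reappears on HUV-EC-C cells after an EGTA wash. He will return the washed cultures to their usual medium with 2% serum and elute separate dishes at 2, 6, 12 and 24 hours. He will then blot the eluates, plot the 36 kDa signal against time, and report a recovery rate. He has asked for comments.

Annexin A2 returning to these cells is clipped by two protease activities into nearly indistinguishable fragments, so his band will undercount it. Whether or not one enzyme is plasmin, chymostatin or α2-antiplasmin alone leaves cleavage, whereas both, at 30 µM and 0.66 µM respectively, keep the surface pool almost entirely at 36 kDa after 24 hours. They also boost release and one fragment in the medium, which could bend a recovery curve. He should run the series with and without the pair, blot eluates and medium, and use the protected curve only if the extra release is too small to affect his rate.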